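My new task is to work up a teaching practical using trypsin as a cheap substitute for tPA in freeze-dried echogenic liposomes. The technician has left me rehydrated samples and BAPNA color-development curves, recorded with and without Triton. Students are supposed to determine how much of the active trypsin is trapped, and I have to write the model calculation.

BAPNA is small enough that trapped trypsin might cleave it and be counted as outside. I'll use a protein, soybean trypsin inhibitor, in excess to silence the exterior. Percent trapped is then 100 times the inhibited rate over the uninhibited rate, both without detergent. Students may blame continued yellowing on bad inhibitor, but if Triton plus inhibitor stops it, that yellowing measures trapped enzyme.

I'm borrowing from tPA, where reports conflict, so I'll first check that lysis adds little activity beyond Triton's effect on plain trypsin. Otherwise, our ratio would undercount.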